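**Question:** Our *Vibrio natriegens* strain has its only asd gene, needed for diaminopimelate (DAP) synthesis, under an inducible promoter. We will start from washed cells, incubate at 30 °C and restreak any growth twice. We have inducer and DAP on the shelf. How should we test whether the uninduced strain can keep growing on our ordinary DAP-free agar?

**Best answer:** Carried-over inducer is the obvious concern, but washing and restreaking will dilute it away.

The customary test includes a supplemented plate, and supplements can fail when they cannot enter cells. In this species, added DAP seems not to replace synthesis, possibly through poor import, which is why complementation should precede deletion of the last asd copy. Your DAP plate may therefore stay blank. But you are asking about growth where there is no DAP to import, so uptake cannot change your answer.

Run the usual three streaks: plain agar, agar with inducer and agar with DAP. Sustained growth on plain agar means yes. Growth with inducer but none on plain agar means no, whatever the third plate shows.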